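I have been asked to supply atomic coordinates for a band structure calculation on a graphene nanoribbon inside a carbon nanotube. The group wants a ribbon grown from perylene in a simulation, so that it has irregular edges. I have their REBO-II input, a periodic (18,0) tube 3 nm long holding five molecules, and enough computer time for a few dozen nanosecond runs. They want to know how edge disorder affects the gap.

The gap will depend on whether the product is flat and its edges are capped, so I must get the hydrogen right first. Standard REBO-II holds it so tightly that it blocks fusion, and going above 3000 K destabilizes the tube. Stripping it quickly is tempting, but bare edges curl into cages or inner tubes. I need to lower the C–H bond energy only modestly, from 4.53 eV to roughly 3.7–4.0 eV.

I will change just β in the C–H attraction, B·exp(−βr), from 1.4344 to 1.54 Å⁻¹, giving about 3.8 eV. All hydrogen stays in the cell so that it can reattach. If I try another modification, I must first find the well depth of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr), because the energy falls disproportionately.

The loading is already right, at about 33 guest carbons per nanometer. I will leave the tube flexible and add Lennard-Jones interactions between wall and guest carbons, with ε = 0.00284 eV and σ = 3.4 Å. Each NVT run will use a 0.1 fs step and 0.01 ps damping, heat at 100 K/ps to 3000 K, hold for 1 ns and end with minimization.

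The useful range may be only 0.01–0.02 wide, so I will scan β from 1.50 to 1.57 in steps of 0.01. Cages contain hexagons too, so I want many hexagons together with a small mean distance of guest atoms from their best-fit plane, around 0.6–0.8 Å. I will also inspect each product and look for about 0.3 bound hydrogens per guest carbon. Hydrogen-rich fragments mean I should raise β, and bare, curled carbon means I should lower it. If nothing fuses, I will rerun without hydrogen, since fusion then would implicate C–H chemistry.

Packing sensitivity is untested, so I will try several arrangements. My handover will say that the potential was tuned to give ribbons, omits catalysts, and establishes no real rates, mechanisms or product preference.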